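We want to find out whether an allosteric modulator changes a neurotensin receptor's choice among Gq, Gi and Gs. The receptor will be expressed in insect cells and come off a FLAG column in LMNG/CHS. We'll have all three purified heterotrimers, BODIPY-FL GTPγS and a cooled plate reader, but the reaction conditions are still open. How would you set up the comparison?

Start with what will surround the receptor, since purification takes it out of the surface in which it normally works. A native surface can contribute contacts and keep molecules suitably arranged, and a substitute may understate what they can do. Immunologists see this with malaria antibodies, which prompt white cells to engulf live parasites at far lower doses than beads bearing the parasite's coat protein, possibly because the real coat is so densely organised.

Your detergent micelle, like the bead, is a stand-in. If it weakens one coupling more than the others, you could credit the modulator with excluding a G protein that it would permit in a membrane.

Even LMNG/CHS can silence one response under one ligand condition and leave the remainder intact. That is known for truncated mGlu5 and only a possibility for your receptor, so build in a lipid comparison. Keep half the preparation in detergent and put half into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1. Try 20 nM receptor with 100 nM each of heterotrimer and nucleotide, for ten minutes at 15 °C. Test every G protein with vehicle, neurotensin, modulator and both, at saturation, against each environment's own baseline. Attribute a missing response to the ligands only if it is also missing in lipid and in cells.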